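A bulge of membrane on an antibiotic-treated bacterium usually swells and bursts within minutes. Run liquid gently past it, though, and it may break free, stop growing and linger. That's probably one reason why bulges last longer under perfusion, and why a perfused treatment can get undeserved credit.

Now think of macrophages perched on the lining of an embryonic mouse brain's cavities. Nothing surrounds them, and by the time you've sectioned and stained the tissue, many have moved or gone. You undercount them. Both procedures disturb an attachment that the experimenter took for granted.

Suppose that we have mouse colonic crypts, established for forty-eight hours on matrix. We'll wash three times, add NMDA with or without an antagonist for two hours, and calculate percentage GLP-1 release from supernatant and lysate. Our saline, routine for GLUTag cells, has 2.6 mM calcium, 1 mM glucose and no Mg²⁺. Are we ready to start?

Notice that we keep replacing the liquid over an attached sample and never look at it again. Whenever you do that, the sample can come loose and the numbers still arrive. Our crypts stand where the macrophages did, so washing them off costs us signal. If they leave during stimulation, the lysate shrinks and percentage release rises. As with the bulges, we could mistake an effect of handling for biology.

So we aren't ready. Established crypts can detach rapidly in Mg²⁺-free saline. Calcium doesn't prevent it, and healthy GLUTag cells tell you nothing about it. The evidence is thin, and the probable cause is chemical: integrins need Mg²⁺. Put 1.2 mM back into washes and stimulations. Because that largely blocks the channel, try 0.6, 0.3 and 0.1 mM on spare wells, counting the same fields before and after the entire procedure. Lower it only as far as attachment, leakage and secretion controls still match those at 1.2 mM.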